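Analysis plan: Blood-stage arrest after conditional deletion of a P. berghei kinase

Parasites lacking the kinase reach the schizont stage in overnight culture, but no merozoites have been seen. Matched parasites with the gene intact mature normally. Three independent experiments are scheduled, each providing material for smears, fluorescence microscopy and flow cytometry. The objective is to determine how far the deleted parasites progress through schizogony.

Primary outcomes. We will report two separate proportions: schizonts with more than ten Giemsa nuclei, and schizonts with more than ten Hoechst foci. The counts will never be pooled or substituted for one another.

Rationale. Segregated chromosome sets remain under a common envelope until the nucleus divides, and the last division is coupled to segmentation. Treating every fluorescent spot as a nucleus could roughly double the apparent nuclear number and conceal failure of that division. Higher-resolution DNA images would leave the same ambiguity.

Collection. Giemsa thin smears will be taken every two hours until after controls have matured, to distinguish delay from arrest. Merozoite formation will be its own variable. At a shared late time point, aliquots will receive Hoechst 33342 for ten minutes at 37°C before foci are counted. Replication will be assessed from cytometric Hoechst histograms and mean intensity among schizonts.

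Scoring. Each experiment will contribute 100 schizonts per stain and condition, classified as 2–5, 6–10 or more than 10. The upper class will be checked against mature controls, whose expected 12–13 merozoites mean that reaching it generally requires the final division.

Quality control. Segmented controls must give approximately equal counts by the two stains. Otherwise, scoring will be corrected before analysis proceeds.

Decision rules. Deleted and intact parasites will be compared within each stain.

- Preserved DNA content and abundant foci with reduced Giemsa counts will support segregation without final division. Up to about two foci per nucleus would fit loss of that division alone.
- Reductions in all three measures will support arrest before replication is complete.
- Preserved DNA content with both counts reduced will support defective segregation.
- Preservation of all three will support a defect restricted to segmentation.

Limitations. These rules rest on sparse evidence, and Giemsa may fail to resolve adjacent nuclei. Neither count will be treated as definitive, and any firm claim about nuclear division will await envelope imaging.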